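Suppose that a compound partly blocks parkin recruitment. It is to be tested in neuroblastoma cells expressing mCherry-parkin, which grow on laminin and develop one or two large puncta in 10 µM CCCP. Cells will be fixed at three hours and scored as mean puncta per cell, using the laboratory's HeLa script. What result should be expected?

The score gives every object the same weight, although these objects are assemblies. Once many units have crowded together, the number of crowds says little about the number of units. RNA-loaded magnetic beads illustrate this: stirred in water, they clump, and a particle sizer takes each clump for one big bead.

Here the clump is a mass of parkin-coated mitochondria. Depolarization takes a cell from roughly no puncta to one or two, so the controls should separate. Partial inhibition can leave one or two smaller, fainter puncta. Expect the count to change little, and an active compound to look weak or inert.

With such cells, a working positive control does not justify the borrowed score. Measure total punctum area per cell, and mean punctum fluorescence divided by that of the same cell's remaining cytoplasm. Report the fraction without puncta, and check cell number and mitochondrial clustering, since altered clustering also changes area. Lower area and intensity with similar counts would support reduced recruitment at three hours.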